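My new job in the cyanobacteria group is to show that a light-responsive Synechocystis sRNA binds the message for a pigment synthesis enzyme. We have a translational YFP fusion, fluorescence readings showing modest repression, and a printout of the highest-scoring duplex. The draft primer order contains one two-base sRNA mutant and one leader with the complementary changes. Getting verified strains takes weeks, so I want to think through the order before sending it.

What else could that stretch of sRNA bind? If repression also needs it at a second place on this transcript, our single repaired leader could fail and make a real interaction look false.

First I'll rerun the prediction without the winning site, then check the leader and early coding sequence by eye, counting wobble pairs. Any plausible extra site gets compensating primers too, so I can alter the sites separately and jointly. Each fusion will meet empty vector, normal sRNA and mutant sRNA. I won't reject pairing before seeing the jointly repaired fusion.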